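## Formate label fades despite refeeding

In non-growing *Komagataella phaffii* yeast fed only ¹³C-formate, labelling of free metabolites rises and then falls. It is lower at 72 hours than at 24, even with repeated top-ups, and formate consumption slows after the first day. Incubating for three days to strengthen a weak signal therefore backfires and understates assimilation. Methionine is an exception: it keeps its label and can hide the decline.

## Harvest at 24 hours

Harvest at 24 hours rather than 72. The exact peak is unknown, but this choice gives more label whatever causes the loss.

Use 30 mM sodium ¹³C-formate, measuring what remains and restoring it to 30 mM at 7, 17 and 22 hours. This feeding schedule is workable but has not been compared with others. Run unlabelled controls alongside.

## Low energy yield or rising pH

One untested explanation is that formate yields too little energy, so cells starve and unlabelled biomass carbon dilutes the free metabolites. Alternatively, consuming sodium formate could overwhelm the buffer, raising the pH and slowing uptake.

If you need longer labelling, compare cultures held at pH 6 by acid titration with cultures left to drift. Feed both throughout, measuring pH and label at 24 and 72 hours. If only the titrated cultures keep their label, adopt titration. If label falls in both, stay at 24 hours.

## Where the decline applies

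The decline is established in dense (OD600 25), glycerol-pregrown *K. phaffii* cultures buffered with 0.1 M phosphate, with top-ups ending about 20 hours before the late harvest. Other yeasts and conditions may also be affected. In practical experience, formate labelling of a slowly growing mutant can be irreproducible even at 24 hours.

Longer labelling remains right for non-growing *K. phaffii* mutants on ¹³C-methanol, which gain label over three days. It also suits protein-bound amino acids in well-fed, growing, pH-controlled cultures.

## Before choosing a later harvest

For other yeasts or formate conditions, run a duplicate pilot with unlabelled controls. Sample at 24 hours and your planned harvest, each 2 hours after a top-up. Compare serine, glycine and aspartate labelling. If both samples resemble the controls, the pilot is inconclusive, so sample earlier. A fall exceeding replicate scatter and measurement error reveals label loss, though not its cause: harvest at 24 hours. If clear labelling holds or rises, keep the later harvest and the pilot's feeding schedule, including the final top-up.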